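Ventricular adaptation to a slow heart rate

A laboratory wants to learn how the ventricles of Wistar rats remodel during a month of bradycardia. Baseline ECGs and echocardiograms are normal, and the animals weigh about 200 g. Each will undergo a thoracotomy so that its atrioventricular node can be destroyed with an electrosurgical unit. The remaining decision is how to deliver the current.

Lasting block does not require a puncture, because surface coagulation reaches the node. An energized needle tends to stick and tear the myocardium on withdrawal, often fatally. Instead, rest a polished, blunt 0.8 mm tip between the aortic root and its neighboring fat pad, clear of the aorta, and coagulate at 20 W for 5 seconds. Size matters, since a 2 mm tip usually touches the aorta and causes lethal hemorrhage. Results vary between laboratories, so first check survival and four-week block in a few rats of your strain.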